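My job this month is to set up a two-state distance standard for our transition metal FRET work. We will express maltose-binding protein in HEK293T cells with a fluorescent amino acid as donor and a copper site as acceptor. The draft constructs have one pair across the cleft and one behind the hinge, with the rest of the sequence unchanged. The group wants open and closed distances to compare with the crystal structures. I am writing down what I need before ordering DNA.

Ordinarily I would call washed protein open and add maltose to close it, but from these cells my washed protein will probably be closed already. The wild-type pocket apparently holds a host ligand through extensive washing and ion exchange. Maltose's micromolar affinity tells me nothing about how that ligand leaves. My "open" distances could be roughly 8 Å too short across the cleft and 4 Å too long behind the hinge.

So W340A goes into every construct to weaken the pocket. That raises the maltose Kd to about 280 µM. From occupancy = [L]/(Kd + [L]), 1 mM fills only 78%, so I will use 10 mM for 97% and confirm by titration.

In each state I will read donor fluorescence with and without copper, correcting against a construct lacking the metal site. Maltose should raise cleft efficiency and lower hinge efficiency. Only saturable changes of roughly the predicted size will justify the label "open".

The evidence for carryover is thin and the ligand unidentified, so I will run a wild-type pocket alongside.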